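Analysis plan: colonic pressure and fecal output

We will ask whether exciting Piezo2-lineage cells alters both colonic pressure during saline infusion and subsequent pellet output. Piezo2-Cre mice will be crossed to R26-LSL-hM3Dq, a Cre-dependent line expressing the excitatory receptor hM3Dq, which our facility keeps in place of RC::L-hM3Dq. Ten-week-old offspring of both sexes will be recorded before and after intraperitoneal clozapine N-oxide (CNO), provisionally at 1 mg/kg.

Dose selection will precede data collection. In young adult Piezo2-Cre × RC::L-hM3Dq mice, 1–3 mg/kg kills females but spares males, and doses above about 0.01 mg/kg cause labored breathing in females. If our cross behaves similarly, the provisional dose would kill our females.

We will therefore genotype the mice and run an approved pilot in each sex, with Cre-negative controls, breathing monitoring and humane endpoints. We will dose one animal at a time, starting well below 0.01 mg/kg and increasing stepwise only while breathing stays normal. Labored breathing will mean stopping, trying colon-restricted expression and repeating the pilot.

A reviewer asks, "What actually kills them, and would knowing change your plan?"

CNO acting on hM3Dq in the Piezo2 lineage is responsible. Lung sensory neurons and blood pressure sensors are only suspects, and the sex difference is unexplained. Our cross could put the receptor in either population, so the plan is the same either way. We will adopt only a dose that proves both tolerated and effective in the sex receiving it.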